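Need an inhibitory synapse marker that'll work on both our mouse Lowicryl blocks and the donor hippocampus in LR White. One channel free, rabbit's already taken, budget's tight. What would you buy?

I'd buy a guinea pig anti-VGAT polyclonal, with Synaptic Systems as my first stop. It avoids rabbit and the mouse IgG background, and abundant vesicle proteins generally label well in acrylic sections. Confirm human reactivity for the particular product and ask about a trial size, since the donor tissue is the harder test.

The alternatives I'd consider are these:

1. Mouse anti-GAD65, clone GAD-6 from DSHB, is the budget choice, especially if you already own an anti-mouse secondary. It recognizes both species, but can miss boutons with little GAD65 and needs testing in your resins.
2. Mouse anti-gephyrin is better if you need the postsynaptic side, though it can be less dependable in autopsy tissue.
3. Guinea pig anti-GABA is excellent in resin, but only choose it if both tissues were fixed with glutaraldehyde.

Try VGAT at 1:100, 1:250 and 1:500 overnight at 4 °C on spare sections of both tissues, with a no-primary control. Use an anti-guinea pig secondary cross-adsorbed against rabbit, mouse and human. Look for puncta that ring pyramidal cell bodies and persist across adjacent sections.

If you can shuffle channels, put it in far red, where human lipofuscin is usually less troublesome.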